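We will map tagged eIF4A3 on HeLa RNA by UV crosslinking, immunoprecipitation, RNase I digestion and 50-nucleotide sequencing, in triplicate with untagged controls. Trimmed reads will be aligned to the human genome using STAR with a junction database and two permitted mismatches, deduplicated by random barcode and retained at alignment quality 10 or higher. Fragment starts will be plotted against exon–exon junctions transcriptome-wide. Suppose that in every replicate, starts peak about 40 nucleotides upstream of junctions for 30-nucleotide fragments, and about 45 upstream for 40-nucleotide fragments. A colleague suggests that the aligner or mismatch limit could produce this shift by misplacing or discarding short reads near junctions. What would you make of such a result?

The first step is to locate both ends of the fragments. A 30-nucleotide fragment starting at −40 ends near −10, and a 40-nucleotide fragment starting at −45 ends near −5. Both are centred near −25, close to the expected exon junction complex position, 20–24 nucleotides upstream of the junction.

Alignment can lose or clip reads with short overhangs into the next exon, but the fragments forming these peaks stop before the junction and need no spliced alignment. Most exonic 30-mers map uniquely, and two mismatches is proportionally more lenient for shorter reads. The quality filter will remove some repeats and paralogues, but moving a pooled peak by five nucleotides would require extensive loss specific to both position and length. Neither filter offers that here.

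Earlier in the workflow, RNase I trims the RNA on both sides of the bound complex, and protein digestion leaves a peptide at the crosslink. If reverse transcriptase always stopped there, starts should coincide across lengths. If it reads through, or copies RNA retained by the complex without a crosslink in that fragment, the start instead marks an RNase cut. Longer fragments then extend in both directions, as observed. A fixed 3′ cleavage site could also make starts depend on length, but alone it would give a ten-nucleotide shift. Later, barcodes use up part of the 50-nucleotide read, so the 40-nucleotide class should be limited to inserts whose ends can be identified. Deduplication does not move coordinates.

The shift is most likely a real property of the library, consistent with read-through fragments surrounding a protected site near −25, and the aligner or mismatch limit is an unlikely cause. Fragment centres will locate eIF4A3 better than starts, which should not be read as binding sites at −40 and −45.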